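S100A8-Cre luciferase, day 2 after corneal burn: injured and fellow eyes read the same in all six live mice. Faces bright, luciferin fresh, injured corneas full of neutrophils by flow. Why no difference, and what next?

Most likely, background is swamping the cornea. S100A8-Cre can miss a neutrophil-rich eye in live mice. It labels neutrophils everywhere, including skull and jaw marrow, and possibly skin keratinocytes too. Poor luciferin delivery to the still avascular cornea comes second. Bright faces show that the reporter and substrate work.

To separate these, give one or two mice 150 mg/kg luciferin IP, euthanize at 10 to 15 minutes, and immediately image both globes, trimmed of surrounding tissue, on black paper away from the head. Then add 150 to 300 µg/mL luciferin and reimage. Do this soon, while neutrophils are plentiful.

If the injured eye is brighter straight away, background is the problem, and I'd try LysM-Cre. It can give better contrast in uveitis, but burns may differ, so pilot it against baseline and shams. Divide the difference between eyes by head fur flux, since background shifts between sessions. It labels myeloid cells broadly, so keep flow for the neutrophil share.

Meanwhile, image each mouse side-on with the lids open, mask everything but the eye with matte black material, and use a small field of view and tight ROIs. Check for crusted lids, which also block light.

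If the difference appears only in the bath, delivery is limiting. Pilot about 5 µL of sterile topical luciferin per eye without the injection, which should also reduce marrow signal. Burned epithelium is more permeable, so validate against flow before trusting the ratio.

If nothing separates the eyes in vivo, cross S100A8-Cre to a tdTomato reporter and follow the cornea by fluorescence microscopy, or use Ly6G whole mounts and flow at fixed times.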